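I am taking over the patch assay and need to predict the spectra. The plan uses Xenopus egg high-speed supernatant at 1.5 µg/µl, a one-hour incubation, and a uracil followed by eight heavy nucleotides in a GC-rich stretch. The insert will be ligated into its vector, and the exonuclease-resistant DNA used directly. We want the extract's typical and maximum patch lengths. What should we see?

Nobody has chosen how twisted this DNA will be; that just falls out of making it. An unchosen property can still steer the enzymes, and because it is the same every time, its influence looks like a dependable fact about them.

Closing a circle with ligase leaves it relaxed. I therefore expect roughly four-fifths 2-nt patches, with most of the rest at 1 nt. It would be easy to write down two as the maximum, and it would be too low. Topology probably acts on protein binding before the cut, since incision lets supercoils escape.

That cutoff belongs to the relaxed substrate. On supercoiled plasmid I should expect around two-thirds of products to run past it. I will split the cleaned DNA, give one portion gyrase and ATP for three hours at 37°C, and carry the other through without enzyme. Both get phenol extraction, precipitation and an ethidium-free gel before being assayed together. I will also order GC-poor and 5′-labelled inserts, since downstream sequence changes patch length and my present labels miss upstream excision.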